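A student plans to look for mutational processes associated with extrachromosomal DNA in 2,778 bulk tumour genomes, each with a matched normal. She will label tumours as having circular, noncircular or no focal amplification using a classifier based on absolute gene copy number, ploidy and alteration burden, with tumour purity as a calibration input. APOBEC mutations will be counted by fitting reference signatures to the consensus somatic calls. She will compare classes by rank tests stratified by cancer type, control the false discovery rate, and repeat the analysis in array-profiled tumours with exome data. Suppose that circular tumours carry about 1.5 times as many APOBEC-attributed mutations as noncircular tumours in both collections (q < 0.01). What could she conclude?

A bulk tumour sample mixes cancer and normal DNA. Normal cells dilute both mutant reads and copy number signals, so an impure sample can lose mutation calls and show weaker amplification. Could circular tumours simply be the purer samples?

For that to explain the result, noncircular tumours would have to lose about a third of their APOBEC calls relative to circular tumours of the same cancer type. At typical sequencing depths, clonal mutations remain detectable across a broad range of purities, with losses falling mainly on subclonal mutations and very impure samples. A large, systematic purity gap would therefore be needed. There is little reason to expect one here. The classifier already takes purity into account, both classes had enough tumour DNA to reveal a focal amplification, and stratification removes purity differences between cancer types. Residual differences might shift the ratio a little, but are unlikely to produce a 1.5-fold excess in both genomes and the usually deeper exomes.

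She could conclude that, within cancer types, tumours classified as having circular amplification carry about 50% more APOBEC-attributed mutations than those with noncircular amplification, and that the association holds across two measurement platforms. APOBEC mutagenesis is thus a process associated with extrachromosomal DNA. The comparison leaves open whether APOBEC activity promotes circles, circles promote APOBEC activity, or both arise from a shared cause.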